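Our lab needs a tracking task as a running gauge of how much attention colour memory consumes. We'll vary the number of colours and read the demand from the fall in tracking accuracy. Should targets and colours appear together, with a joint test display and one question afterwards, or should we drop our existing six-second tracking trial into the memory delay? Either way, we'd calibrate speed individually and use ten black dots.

You are using the loss in one activity to measure the demands of another. That works only if the measuring activity actually gives way. When it has a stretch of the trial to itself while the other is merely being held, people may keep it up and let the held material go.

Dropping your tracking trial into the delay creates that opportunity. The usual result is poorer colour memory with little or no change in tracking, probably because observers favour the dots. Your gauge could read zero while the tasks were competing, and you would underestimate the demands of remembering.

Use the joint version, because the nested one can hide tracking costs even at a calibrated speed. Give observers about 1.2 seconds with the rings and colours both present, and then run the motion with the discs turned white. Bring up the two probes together before announcing, at random, which one needs an answer. Aim for about 75% correct on tracking alone with identical displays, and score the colours as well. Since both sets may now compete during encoding too, report any fall in tracking as the demand of the whole memory task, without assigning it specifically to storage.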